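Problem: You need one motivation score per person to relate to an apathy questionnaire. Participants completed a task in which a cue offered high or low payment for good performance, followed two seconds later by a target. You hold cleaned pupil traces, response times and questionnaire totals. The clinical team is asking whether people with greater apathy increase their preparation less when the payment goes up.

Build the score from pupil dilation slopes around target onset. For each person, average the high-payment and low-payment trials separately. Fit p = a + bt to each average, with p as pupil size and t running from −0.7 to +0.3 seconds relative to the target. End at +0.2 seconds if the display could set off a light reflex. Subtract the low-payment b from the high-payment b, and relate that difference to apathy.

The tempting alternative is late mean size minus a pre-cue baseline. However, preparation apparently starts late, and the pupil takes time to follow, so that score may contain little of the reward effect. A flat relationship with apathy could then simply mean that you had failed to measure preparation. Retain it only as a supplementary score.

Support for this particular window is limited, and you should not assume individual scores are reliable. Look for a roughly linear ramp, try neighbouring windows, and compare scores from odd and even trials. Faster responses with steeper slopes strengthen an effort reading, without excluding arousal.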